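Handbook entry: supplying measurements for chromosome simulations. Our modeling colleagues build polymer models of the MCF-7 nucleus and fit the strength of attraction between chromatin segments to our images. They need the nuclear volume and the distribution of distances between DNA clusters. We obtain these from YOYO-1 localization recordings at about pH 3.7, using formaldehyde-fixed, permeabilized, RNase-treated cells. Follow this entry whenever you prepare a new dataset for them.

1. Never put these cells straight into acid. Despite fixation, and even in low salt, nuclei can quickly contract to about 60% of their volume. The model could interpret that crowding as stronger attraction.
2. Incubate with about 12 nM YOYO-1 for 45–60 minutes and rinse, so the interior is labeled.
3. Collect confocal stacks in PBS, because you need a reference geometry.
4. Make up PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose at the moment of sealing. The acid must form slowly around the cells to limit distortion and give clean flashes. Stored mixture has already acidified, and pyranose oxidase leaves the pH unchanged.
5. Allow three to five hours, checking pH on a matching slide. Acquire near 490 nm at 1–2 kW/cm² once the signal is around 20%, because molecules must appear separately.
6. Reimage the reference nuclei and send both volumes, since shrinkage is poorly characterized across cell lines. Note that this does not validate the finest structure.
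7. Exclude older, abruptly acidified datasets from distance fitting, because stretching their coordinates may not recover the original arrangement.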